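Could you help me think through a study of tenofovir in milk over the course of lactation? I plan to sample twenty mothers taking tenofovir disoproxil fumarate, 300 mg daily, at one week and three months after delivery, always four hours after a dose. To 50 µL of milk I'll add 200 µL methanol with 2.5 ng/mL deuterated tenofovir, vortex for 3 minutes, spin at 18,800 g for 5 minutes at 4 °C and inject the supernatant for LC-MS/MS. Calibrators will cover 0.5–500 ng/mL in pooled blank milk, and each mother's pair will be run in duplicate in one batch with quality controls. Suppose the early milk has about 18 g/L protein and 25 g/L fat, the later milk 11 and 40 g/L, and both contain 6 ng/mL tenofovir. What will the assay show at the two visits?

Your instrument responds to ions with tenofovir's mass, fragment and retention time, and reports their signal relative to the deuterated standard. Each aliquot contains 0.3 ng of tenofovir and receives 0.5 ng of standard, so the milk's composition matters only if it changes that ratio.

One way it could do so is by carrying tenofovir into the pellet before the standard has mixed with it. The early aliquot contains 0.9 mg of protein and the later one 0.55 mg. To create even a 20% difference between visits, that extra 0.35 mg would have to remove about a fifth of the drug while sparing the standard. Tenofovir is small, very polar and barely protein bound, and three minutes of vortexing in 80% methanol denatures the proteins and mixes both forms well. Liquid trapped in the pellet holds both in the same proportion, and the milk calibrators undergo the same treatment. Any remaining bias should be roughly a few percent.

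The fattier late milk could also suppress ionisation more, hiding some signal. Tenofovir will not partition appreciably into fat, however, and the co-eluting standard experiences nearly the same suppression, so raw areas may shift while the ratio holds. If there were no tenofovir, you would see the standard peak with essentially nothing in the analyte channel, as your blank milk should confirm. The disoproxil prodrug is hydrolysed before it reaches milk, so it offers no hidden source of signal, and 6 ng/mL is twelve times your lowest calibrator.

The assay should therefore show about 6 ng/mL at both visits, with individual results typically within roughly 10 to 15% and a ratio of late to early milk close to one. The changes in protein and fat should not create an apparent trend over lactation, and you can use the preparation as planned.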